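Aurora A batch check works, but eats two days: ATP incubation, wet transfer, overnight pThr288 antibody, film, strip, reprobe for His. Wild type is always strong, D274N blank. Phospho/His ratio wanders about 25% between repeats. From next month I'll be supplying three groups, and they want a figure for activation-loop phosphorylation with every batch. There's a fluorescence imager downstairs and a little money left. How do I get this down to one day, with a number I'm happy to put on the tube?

Switch to a two-colour fluorescent blot, reading pThr288 and His together. That removes film and stripping, probably your main sources of scatter. Check the imager's channels, then buy two matching cross-adsorbed secondaries, ideally 680 and 800 nm. Your primaries must come from different species.

- Freeze single-use aliquots of a reference batch, incubated with ATP until its signal plateaus.
- Run a dilution series once, roughly 5 to 200 ng, to find where both channels are linear.
- Check the antibody once on identically prepared T288A, since D274N loses all autophosphorylation and can't reveal binding to other phosphosites. T288A should be blank yet still autophosphorylate elsewhere, seen as a Phos-tag shift against D274N.
- For each batch, do your ATP incubation first thing, then load triplicates alongside a short reference curve and D274N as background. If you supply protein without ATP treatment, measure it that way.
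- Wet transfer to low-fluorescence PVDF for an hour at 100 V, kept cold, and block for 30 minutes in BSA/TBS.
- Incubate with both primaries for two hours at room temperature, wash, add secondaries for an hour, then wash and image.

Label the tube with phospho/His relative to the reference, for example "pThr288: 95% of reference lot", plus the standard deviation. If T288A keeps signal or is inactive, write "autophosphorylation" and name the antibody until a validated antibody or peptide mapping settles the site. Around 10 to 15% variation is a reasonable target, which you should confirm on three separate days.

That figure is relative, so if the groups need true occupancy, have the reference measured once by quantitative peptide mass spectrometry. Intact mass and Phos-tag gels won't isolate Thr288, because Aurora A autophosphorylates at several sites.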